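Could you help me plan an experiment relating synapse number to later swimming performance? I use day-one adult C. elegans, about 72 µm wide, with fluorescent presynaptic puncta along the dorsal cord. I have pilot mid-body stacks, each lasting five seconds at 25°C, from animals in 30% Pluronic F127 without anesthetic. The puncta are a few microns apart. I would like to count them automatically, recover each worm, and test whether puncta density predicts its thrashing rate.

Your correlation depends on collecting new stacks from firmly compressed animals. In gel alone, an adult moves on the order of 120 µm during your stack, so puncta get skipped or counted twice. Livelier worms may have larger counting errors, which could create a false relationship with thrashing.

1. Choose 30 µm polystyrene spacer beads. Compression is 1 − (bead diameter / body width), giving 0.58 for your worms, within the target of 0.5–0.6. Friction against the glass should then limit movement to 1–2 µm. Gentler 40 µm beads would leave around 25 µm, spanning several puncta, while 15 µm beads would burst the animals.
2. Make 30% w/v F127 in cold water, mix in the beads, and hold it at 4°C.
3. Transfer a worm into 10 µL of buffer on a slide. About ten fit, but mounting singly preserves identity.
4. Ring the drop with cold suspension and coat a coverslip. Invert it and press evenly, pushing the buffer aside, until it meets a single bead layer. Finish within two minutes, then allow it to set at room temperature.
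5. Validate this on several animals, since success differs between labs. Follow a landmark at five-second intervals. If it jumps tens of microns, look for stacked beads or incomplete pressing.
6. Image the mid-body, staying away from the head tip, which remains free. Register any residual shifts of a few microns, and check some automatic counts by eye.
7. Release each worm within ten minutes by lifting the coverslip, dissolving the gel in buffer, and pipetting it onto its own plate. Such brief mounting should spare thrashing, whereas an hour can cost about a fifth of the rate.
8. Score thrashing after a fixed recovery interval, alongside unmounted siblings, then regress it on puncta per unit length.

Subtler effects of compression on neuronal function are untested, so state that limit when you interpret the relationship.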